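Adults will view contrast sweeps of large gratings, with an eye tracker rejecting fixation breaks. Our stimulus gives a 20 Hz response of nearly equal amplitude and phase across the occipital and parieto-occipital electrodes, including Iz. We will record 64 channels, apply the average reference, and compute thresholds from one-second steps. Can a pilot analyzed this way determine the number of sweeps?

Wandering gaze is the obvious worry, but the tracker handles it. A subtler question is whether a global baseline leaves in regional noise that neighbors could cancel, inflating the repeats required. When a grating response peaks sharply at Oz, a five-electrode occipital reference can remove much of that noise while sparing enough signal to raise z-scores.

This works only if the response differs between the center and its neighbors. Yours is practically the same at all five sites, so it would be cancelled along with the background. The average reference suits this protocol.

1. Record two pilot blocks per participant.
2. Apply the whole-head average as drafted.
3. Estimate thresholds from increasing numbers of sweeps.
4. Adopt the smallest number that gives the between-block agreement you need.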